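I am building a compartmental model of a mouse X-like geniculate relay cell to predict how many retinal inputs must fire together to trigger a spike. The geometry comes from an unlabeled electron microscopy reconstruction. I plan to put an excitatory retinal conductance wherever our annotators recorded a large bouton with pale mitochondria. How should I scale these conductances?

Verify those boutons before scaling anything. Inhibitory dendritic terminals of interneurons (F2 boutons) can be equally large and pale, so your model could place excitation at inhibitory sites. Revisit pale and ambiguous boutons of all sizes. Reassign any that also receives a synapse or stems from a dendrite with presynaptic sites. Keep those on axons with consistently pale mitochondria as putatively retinal, and fit the model with and without unresolved cases. Not every lab sees this overlap, so gauge yours by having the annotators judge established interneuron terminals blind.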